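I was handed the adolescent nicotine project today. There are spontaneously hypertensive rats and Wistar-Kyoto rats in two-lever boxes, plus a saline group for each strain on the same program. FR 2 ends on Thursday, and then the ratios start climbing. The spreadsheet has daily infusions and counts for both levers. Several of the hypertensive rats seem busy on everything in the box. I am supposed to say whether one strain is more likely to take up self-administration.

Ordinarily I would classify everyone on Thursday and remove the failures, but that lumps rats taking little nicotine together with rats taking plenty while pressing both levers. The latter may have no need to choose until infusions cost more. If they cluster in one strain, I would inflate the difference.

So I need to see why each rat fails. Using three-session rolling averages, I will check for a 2:1 active preference and for infusions above the strain's saline mean + t × SD/√n in the same sessions (95% limit, n controls, n − 1 degrees of freedom). A borrowed cutoff could be cleared by restlessness alone.

The key decision is that rats missing only the preference stay in, provided their catheters are patent. If they reach 2:1 across three consecutive escalation sessions, a window I am fixing now, they are late acquirers, even if their intake drops with price.

I will report proportions after FR 1, after FR 2, and with late acquirers added. A shrinking gap could mean slower discrimination, though it would not prove the strains equivalent.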